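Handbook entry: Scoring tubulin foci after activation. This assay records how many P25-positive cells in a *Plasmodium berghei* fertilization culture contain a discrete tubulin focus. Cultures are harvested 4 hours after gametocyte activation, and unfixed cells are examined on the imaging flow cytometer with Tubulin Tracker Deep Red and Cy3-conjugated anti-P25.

1. Stain directly. Intact 24-hour ookinetes largely exclude this dye and need lysophosphatidylcholine first, but these 4-hour cells admit it.
2. Incubate with Tracker at 1:2000 and anti-P25 for 45 minutes at room temperature to label both targets.
3. Resuspend in calcium- and magnesium-free Dulbecco's PBS, remove clumps with 40 µm mesh and acquire.
4. Gate on P25 and shape so that dark cells count, then score foci. Round cells include unfertilized females.
5. Confirm that your wild-type control shows foci, because staining results differ between laboratories.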